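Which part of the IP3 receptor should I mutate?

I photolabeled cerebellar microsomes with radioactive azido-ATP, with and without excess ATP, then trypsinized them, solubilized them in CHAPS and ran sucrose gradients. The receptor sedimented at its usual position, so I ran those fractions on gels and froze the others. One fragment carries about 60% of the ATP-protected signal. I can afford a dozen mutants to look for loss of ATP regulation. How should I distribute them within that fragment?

Best answer: Picking the brightest fragment in the receptor peak is customary, but it assumes that every labeled piece stayed attached. In detergent, a nicked receptor can drop a domain and barely slow down, because sedimentation scales roughly as mass to the two-thirds power. Your best candidate could be in the freezer. Evidence for such shedding is thin, so check before ordering primers.

1. Run every fraction and the pellet from both gradients on gels, detecting label and protein. Include an undigested control gradient to check recovery.
2. Identify all ATP-protected bands by mass spectrometry. The upper fractions contain other ATP-binding proteins, so neither protection nor position tells you whose fragment you have.
3. Label and digest purified receptor and load it directly. Labeled bands missing from your peak suggest shedding, although purification can change the pattern.
4. Sum each receptor fragment's protected signal across fractions, correcting for the proportion loaded.

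If shed pieces hold a fraction f of the label, multiply peak shares by (1 − f). Were f one half, your 60% would become 30%. Allocate mutants across the labeled regions only then, remembering that distant regions may line one pocket.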